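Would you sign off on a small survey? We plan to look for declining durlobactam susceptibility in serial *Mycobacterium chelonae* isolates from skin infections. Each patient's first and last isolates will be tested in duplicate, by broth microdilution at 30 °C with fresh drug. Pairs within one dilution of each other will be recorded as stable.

Not quite, because "stable" would rest on one mode of growth. A change in susceptibility can be obvious in one environment and invisible in another.

That happens in the close relative *M. abscessus*, where PonA1 loss increases the durlobactam MIC more than sixteenfold on agar but twofold or less in broth. Since the cause is unknown, I can only suspect the same of your species. If it holds, your survey will undercount resistance.

Check by running the pairs on agar too, including those that look stable. Start with 7H10 containing twofold dilutions from 1 to at least 128 mg/L, and spot 15 µL at an OD600 of 0.05. Keep your 30 °C, include a reference strain, and use drug-free wells to validate a reading at about five days. A repeatable fourfold rise seen only on agar would show that broth is missing resistance, and you should then base the survey on agar.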